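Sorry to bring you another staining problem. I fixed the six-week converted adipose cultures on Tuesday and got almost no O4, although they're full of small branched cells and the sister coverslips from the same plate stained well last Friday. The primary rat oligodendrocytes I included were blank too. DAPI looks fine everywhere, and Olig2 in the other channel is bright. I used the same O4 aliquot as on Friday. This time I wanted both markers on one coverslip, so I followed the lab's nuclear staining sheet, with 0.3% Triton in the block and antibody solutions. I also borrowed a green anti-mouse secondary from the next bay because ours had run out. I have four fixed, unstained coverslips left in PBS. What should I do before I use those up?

The Triton is the likeliest culprit, because it extracts the lipid that O4 recognises. The borrowed secondary may also be wrong, since O4 is an IgM and many secondaries are IgG-specific.

1. Check its label, and get an anti-mouse IgM (mu chain) secondary if needed.
2. Stain one coverslip, ideally alongside spare primary oligodendrocytes, with no detergent anywhere. Use Friday's O4 dilution, then the IgM secondary, and image it.
3. If that works, refix in 4% PFA for 10 minutes, permeabilise with 0.1% Triton for five minutes, and stain for Olig2 without further detergent. Check that O4 survives before using the other three.

If it stays blank, test fresh O4 on live primary cells first. Keep the remaining coverslips at 4°C in PBS. Your blank positive control points to staining, rather than failed conversion.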